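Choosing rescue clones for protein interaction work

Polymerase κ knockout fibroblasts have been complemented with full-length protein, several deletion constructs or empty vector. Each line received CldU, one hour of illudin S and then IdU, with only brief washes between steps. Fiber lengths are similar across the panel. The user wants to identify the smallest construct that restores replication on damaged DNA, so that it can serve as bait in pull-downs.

Diagnosis: These data cannot identify a rescuing construct, because the empty-vector line shows no defect to rescue. IdU was probably added too early. Replication continues to slow for hours after illudin S is removed, presumably because the compound must be reduced before it alkylates DNA.

Remedy: Repeat the panel with a delay, even though this separates the colors. Pulse untreated cells with 25 µM CldU for 30 minutes, wash, and apply 50 ng/ml illudin S for one hour. Wash again and **leave the cells for three hours in medium containing neither drug nor label**. Give 250 µM IdU for 30 minutes, rinse in cold PBS and harvest.

Scoring: Calculate median IdU length over median CldU length for each sample. Do not pair nearby tracks, which may belong to different forks.

Verification: Every line needs a vehicle sample with the same delay, giving a ratio near one. Choose your bait only once empty vector clearly falls below full-length protein. The interval has not been optimized, so if they fail to separate, confirm drug activity and compare delays of zero, one and three hours.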